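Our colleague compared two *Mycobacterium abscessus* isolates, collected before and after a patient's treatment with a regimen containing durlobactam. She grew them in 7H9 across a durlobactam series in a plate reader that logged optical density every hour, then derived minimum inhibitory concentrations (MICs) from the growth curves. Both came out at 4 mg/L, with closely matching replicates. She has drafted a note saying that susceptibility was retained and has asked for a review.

Retest both isolates together by agar dilution before sending the note. Spot them on 7H10 containing twofold durlobactam steps from 1 to at least 128 mg/L, and read at five days. A rise of fourfold or more, repeated independently, indicates reduced susceptibility. The plate reader still measures growth in broth, where resistance, especially from PonA1 loss, can shift the MIC twofold or not at all while raising it more than sixteenfold on agar. That evidence comes from one laboratory strain background, but her matching curves cannot establish that susceptibility was retained.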